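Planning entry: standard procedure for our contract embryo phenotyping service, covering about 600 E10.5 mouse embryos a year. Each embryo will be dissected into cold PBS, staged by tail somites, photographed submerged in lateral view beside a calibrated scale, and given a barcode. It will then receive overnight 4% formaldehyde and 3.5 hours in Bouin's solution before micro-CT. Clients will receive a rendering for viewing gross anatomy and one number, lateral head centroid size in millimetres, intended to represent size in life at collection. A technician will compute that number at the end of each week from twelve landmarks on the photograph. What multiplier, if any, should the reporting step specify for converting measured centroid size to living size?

A correction factor belongs in a procedure only if something changes the size before it is recorded, so it helps to follow the embryo through the steps in order. Formaldehyde can alter tissue dimensions, and Bouin's solution, which also contains picric and acetic acids, can shrink soft embryos appreciably, though findings on this vary between labs. That would matter for a measurement taken from the micro-CT volume. Here, however, the landmarks go on a photograph taken before either fixative. The technician works at the end of the week, but the image still records the embryo at collection, and the rendering is only for viewing anatomy.

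That leaves the things the embryo meets before the camera. PBS is approximately isotonic, so it should move little water into or out of the tissue. Cold slows ion pumps and can cause swelling during prolonged storage, but dissection and somite counting give little opportunity for that. Losing circulation may empty small vessels without materially shifting landmarks spread across the head. Submersion also supports the delicate brain vesicles and prevents drying.

The liquid has an optical effect as well, because refraction changes apparent depth. With the calibrated scale beside the submerged embryo, both are imaged under essentially the same conditions, so there is no separate magnification to undo. A photograph also flattens a three-dimensional head, but the promised quantity is lateral centroid size, which is exactly what a lateral view provides. Small differences in tilt or landmark placement contribute ordinary measurement error and give no basis for a fixed conversion.

Specify no correction, which means a multiplier of 1.0. Report centroid size in millimetres directly from the calibrated photograph of the fresh embryo. I am confident this is an appropriate estimate of living size at collection.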